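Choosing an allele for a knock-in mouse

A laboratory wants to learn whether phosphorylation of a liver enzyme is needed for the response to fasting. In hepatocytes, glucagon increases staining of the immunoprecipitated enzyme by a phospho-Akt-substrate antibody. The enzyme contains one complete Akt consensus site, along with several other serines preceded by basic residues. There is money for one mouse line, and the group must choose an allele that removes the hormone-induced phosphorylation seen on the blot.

A band detected by a motif antibody pools the signal from every phosphorylated site that the antibody tolerates. Akt-substrate antibodies nominally require arginines at −3 and −5, but they can also bind PKA-type sites with arginines at −2 and −3. If glucagon acts on several basic sites, a mouse lacking only the consensus serine will probably retain the band, and a normal fasting response would leave the question unanswered. Settle the allele in cells first.

1. Map the responsive sites by mass spectrometry of treated and untreated enzyme, recording gaps in coverage.
2. Count every responsive site with nearby upstream basic residues as a candidate. Do not assign shares of the signal by motif fit.
3. Blot wild type, each single mutant and combined mutants, with and without glucagon. Divide each phospho-signal by total recovered enzyme. Calculate the retained fraction as (stimulated mutant − basal mutant) / (stimulated wild type − basal wild type).
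4. Combine substitutions until induction reaches background. This set defines the candidate allele. It may include sites that the antibody does not detect, so restore them individually if that distinction matters. Check that the combined mutant is still a working enzyme.
5. Confirm each site on endogenous enzyme with a site-specific antibody validated against the matching mutant. A motif band that survives a substitution does not show that the substituted residue was unphosphorylated.
6. Identify the kinase separately. Compare cAMP agonists with insulin, and PKA inhibition with Akt inhibition, using known substrates as controls. PKA can phosphorylate even a full Akt consensus site.

The fourth step matters most, so budget for an allele with several substitutions. The evidence for this expectation is qualitative and narrow, and one substitution can suffice if only one recognizable site is phosphorylated. The mutant panel will show which case applies before any animals are bred.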